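A materials chemist would naturally assume that weight lost on heating polymer-coated nanotubes in oxygen, less a bare-tube blank, is all polymer. Yet polyamine-coated tubes probably burn early alongside their coating, inflating the estimate. Measuring nitrogen singles out the polymer.

In general, a total overstates one component when others contribute in ways that the control cannot reproduce.

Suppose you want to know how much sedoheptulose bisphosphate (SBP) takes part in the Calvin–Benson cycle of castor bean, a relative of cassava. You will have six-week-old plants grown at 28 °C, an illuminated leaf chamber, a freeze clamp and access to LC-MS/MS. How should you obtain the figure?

| Role | Nanotubes | Leaf |
|---|---|---|
| Total | Weight lost | SBP peak |
| Target | Polymer | Cycling SBP |
| Possible extra | Tube carbon | Inactive SBP or another compound |
| Inadequate control | Bare tubes | Pure standards |
| Distinguishing property | Nitrogen content | Labelling by ¹³CO₂ |

The peak alone could therefore give too large a pool. In cassava, about half the measured SBP stays unlabelled, and in maize more still. Whether castor bean behaves similarly needs testing.

- Supply ¹³CO₂ at ambient concentration under growth conditions, and freeze-clamp without shading from ten seconds to sixty minutes.
- Measure every labelled form of SBP and its neighbours, correcting for natural abundance.
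- If they plateau together, accept total SBP.
- If SBP alone stays low, multiply its amount by 1 − m₀, where m₀ is its wholly unlabelled fraction at the plateau. Report this estimate beside the total.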